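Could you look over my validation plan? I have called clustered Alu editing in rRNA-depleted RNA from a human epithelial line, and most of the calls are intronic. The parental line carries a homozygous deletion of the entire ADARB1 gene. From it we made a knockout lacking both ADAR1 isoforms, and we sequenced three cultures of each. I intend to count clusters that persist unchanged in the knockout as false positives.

Go ahead. That rule misleads when cells retain ADAR2, which can keep editing intronic repeats after ADAR1 is gone, so that false calls must be judged against a double knockout. However, ADARB1 encodes ADAR2, so your knockout already lacks both enzymes.

Recount the parental clusters in both lines and set aside poorly covered ones. Accept those losing at least 85% of their signal, call unchanged ones false, and leave the rest ambiguous. Reports on residual editing are mixed, so confirm that clusters called independently in your knockout show no excess of editing-type transitions over C-to-T and G-to-A.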